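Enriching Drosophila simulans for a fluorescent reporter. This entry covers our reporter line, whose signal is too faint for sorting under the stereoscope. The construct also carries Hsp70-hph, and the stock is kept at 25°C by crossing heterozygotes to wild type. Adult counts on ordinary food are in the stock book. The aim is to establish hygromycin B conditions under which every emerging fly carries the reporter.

1. Prepare duplicate dose series, including vehicle, for the cross and for non-carriers. Uninduced Hsp70 can support G418 resistance yet leave hph carriers dying.
2. Heat one series at 37°C for 30 minutes on days 1, 3, 5 and 7 after setup to induce resistance.
3. Divide adult counts by those of identically heated or unheated vehicle controls to separate drug losses from heat losses.
4. Choose the lowest dose that kills all non-carriers and spares carriers, giving about 50% survival in the cross. Compare both series, because the evidence covers only one cassette and site.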